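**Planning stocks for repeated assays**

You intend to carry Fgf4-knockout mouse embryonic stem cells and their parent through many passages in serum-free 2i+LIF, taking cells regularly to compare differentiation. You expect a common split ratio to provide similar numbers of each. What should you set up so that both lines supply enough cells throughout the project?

**Likely trouble:** A common ratio can leave you far short of knockouts. Bench experience with Fgf4-mutant E14tg2a subclones shows much slower proliferation during long-term serum-free 2i+LIF culture. The cause is unknown, and other backgrounds should be checked.

**Action:** Include 10% fetal bovine serum in the mutants' 2i+LIF from the beginning, and split according to counts. This is a usable default, not one shown to be superior. Parental stocks can remain serum-free, but cells used as controls need the mutants' serum history, because its effects may linger. Withdraw serum from both at least one day before assays.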